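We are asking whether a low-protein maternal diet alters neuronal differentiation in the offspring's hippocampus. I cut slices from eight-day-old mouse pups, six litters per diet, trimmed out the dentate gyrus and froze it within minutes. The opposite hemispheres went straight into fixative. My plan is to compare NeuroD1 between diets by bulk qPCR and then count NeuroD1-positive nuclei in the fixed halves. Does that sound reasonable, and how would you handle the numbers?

Your tissue was frozen or fixed straight after dissection, so it records what was happening in the living pup. NeuroD1 becomes a poor guide when slices are maintained in culture, where its bulk mRNA can remain steady for a couple of weeks despite a steep fall in new granule cells. Your slices spent no time in culture, and NeuroD1 remains a sound marker of differentiating progenitors in vivo. Go ahead as planned.

Confirm that the primers amplify efficiently and that diet does not shift your reference gene. Calculate ΔCt as NeuroD1 Ct minus reference Ct, then express each sample as 2^−(ΔCt − mean control ΔCt). Run the statistics on ΔCt values averaged within each litter, since the diet was given to the mother.

In the fixed hemispheres, count positive nuclei in evenly spaced sections at matched levels, with the slides coded. Report expression and counts side by side. As with any tissue extract, the counts help you tell whether a change in RNA reflects a change in the number of expressing cells.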